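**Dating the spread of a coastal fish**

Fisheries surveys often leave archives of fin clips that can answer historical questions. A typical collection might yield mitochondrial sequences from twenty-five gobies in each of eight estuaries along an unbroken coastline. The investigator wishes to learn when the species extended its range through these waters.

Count the peaks in the distribution of pairwise differences before assigning an age. The single spatial expansion model provides just one peak away from zero. Where two exist, its parameter τ generally follows the larger without necessarily failing the fit test, so estuaries with a common history may differ severalfold in apparent age.

Inspect observed and expected curves for every polymorphic sample of at least ten fish. Pool connected estuaries to recover peaks lost locally, accepting only those that also recur within samples. For one consistent peak and an adequate fit, use τ with its bootstrap interval.

Where two peaks recur, keep them separate. Generate 1,000 spatial coalescent replicates under both one and two expansions, and compare the data with their means, 95% envelopes and run-to-run variation. A supported peak's age is mode × g/(2μL), for generation time g in years, per-site rate μ per generation, and length L. State ranges across estuaries and rates.

Two-event dating has limited validation. Mapped haplotypes and nuclear markers help distinguish it from renewed contact between long-separated stocks.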